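Single-cell sorting is meant to put exactly one cell in each well for sequencing. Yet wells of mouse white blood cells often contain haemoglobin transcripts. Small red cells probably slip in alongside, undetected by a gate that looks for DNA. The record still says one cell, with more kinds of RNA attributed to it.

The general point is that an object can gain occupants without gaining a second entry in the records.

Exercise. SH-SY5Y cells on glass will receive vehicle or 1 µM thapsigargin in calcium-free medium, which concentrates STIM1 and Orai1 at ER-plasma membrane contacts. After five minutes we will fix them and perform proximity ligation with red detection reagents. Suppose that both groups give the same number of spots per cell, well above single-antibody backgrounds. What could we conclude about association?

Solution. Material is being delivered to sites whose interiors we cannot resolve, and such arrivals can alter what an object holds while leaving the total number of objects alone.

The spot corresponds to the well, newly formed pairs to the unnoticed passengers, and extra fluorescence to the extra RNA. Reporting “no effect” could thus miss real recruitment. One difference matters: red cells are contamination to adjust for, whereas added pairs are the very thing we want to measure.

We could conclude only that spot number was unchanged. Depletion can enlarge spots at constant count, possibly by merging their products, although this is untested. Elsewhere counts do rise, so examine your own system. Threshold all images alike, keep large and irregular spots, and obtain count, mean area and integrated intensity for each cell. Find which separates stimulated from vehicle controls most dependably, and declare it the primary readout before an independent repeat.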